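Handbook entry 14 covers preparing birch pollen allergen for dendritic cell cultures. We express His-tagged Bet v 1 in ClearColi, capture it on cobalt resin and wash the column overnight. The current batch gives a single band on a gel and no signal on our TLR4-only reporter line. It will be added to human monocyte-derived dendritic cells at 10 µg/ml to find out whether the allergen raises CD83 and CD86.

It is customary to accept a negative TLR4 test and proceed, but that test misses other bacterial stimulants, probably TLR2-activating lipoproteins, which can raise both markers. Polymyxin B resin can strongly reduce this activity, so use it even with ClearColi.

1. Dialyze into phosphate-buffered 150 mM NaCl, pH 7.4, and adjust to 1 mg/ml. Reserve untreated material for comparison.
2. Wash 200 µl resin per milligram twice with endotoxin-free PBS, then rotate with the protein for 8 hours at room temperature. Pilot this, because the conditions have little testing behind them.
3. Remove the beads, sterile-filter, remeasure and freeze aliquots. Remeasuring prevents lost protein from looking like cleanup.
4. Titrate both samples at matched concentrations on THP-1 NF-κB reporters with added TLR4, MD2 and CD14. Unsupplemented reporters may barely register these contaminants despite detecting synthetic lipopeptides well.
5. Read viable-cell fluorescence after 24 hours, using 50,000 cells per 100 µl. Include buffer, ultrapure LPS and lipopeptide to establish baseline and responsiveness.
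6. Require buffer-level signal at 10 µg/ml, repeating with fresh resin if necessary. Since traces may remain, confirm any maturation with mammalian-expressed allergen.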